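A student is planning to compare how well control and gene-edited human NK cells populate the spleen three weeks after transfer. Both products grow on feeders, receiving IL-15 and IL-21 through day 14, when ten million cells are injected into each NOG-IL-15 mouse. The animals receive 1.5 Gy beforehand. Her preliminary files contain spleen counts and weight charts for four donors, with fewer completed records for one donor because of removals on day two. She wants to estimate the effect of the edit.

**1. How do records like these arise?**

Cells collected during cytokine stimulation enter the mouse activated, and recipients can lose weight within 24–48 hours. Some donors provoke far greater losses, and radiation aggravates them. The missing spleens are therefore unlikely to be random, so analysing only survivors could distort the edit's effect. The cells also release interferon-gamma, although its causal role is unproven.

**2. What schedule should she adopt?**

Above all, she should wash both products on day 12 and leave them in medium lacking every cytokine until day 14. This pause can prevent the reaction while preserving engraftment. She should grow extra cells and recount viable ones before dosing. She should also lower irradiation to 0.9 Gy on day 10, since this strain tolerates 1.5 Gy poorly.

**3. How will she know that it worked?**

Support is thin and differs among labs, so she needs a trial run for each donor, including irradiated mice without cells. Daily weights should hold steady, and spleen counts should be comparable with those from unrested cells. If cell-related loss continues, she can lengthen the pause towards four days, viability permitting.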